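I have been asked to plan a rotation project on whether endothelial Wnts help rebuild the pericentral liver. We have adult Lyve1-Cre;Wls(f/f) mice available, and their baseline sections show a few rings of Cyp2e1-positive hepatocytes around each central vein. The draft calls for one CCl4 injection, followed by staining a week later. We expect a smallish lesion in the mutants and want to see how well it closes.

There may be no lesion to close. Although Cyp2e1 activates CCl4, mice already lacking endothelial Wls can look like vehicle-treated mutants despite those stained rings. The evidence comes from few animals, so I will run a small pilot with a bleed before day 2. Nor can I generalise from markers, since stellate Rspo3 deletion narrows Cyp2e1 but only reduces injury.

For the repair question, I need zonation intact at dosing.

1. I will use Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls, giving CCl4 on day 0 and then three consecutive daily tamoxifen doses.
2. Both genotypes will also receive tamoxifen without CCl4, because deletion alone changes zonation.
3. I will require similar ALT/AST rises on day 2, backed by histology and perivenous F4/80 infiltrates on days 3 to 5. Otherwise, later differences cannot be assigned to repair alone.
4. I will measure glutamine synthetase, Cyp2e1 and E-cadherin around days 5, 7 and 15 against each genotype's baseline.

Controls should nearly recover within a week. Perivenous E-cadherin will count as a defect only if it persists.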